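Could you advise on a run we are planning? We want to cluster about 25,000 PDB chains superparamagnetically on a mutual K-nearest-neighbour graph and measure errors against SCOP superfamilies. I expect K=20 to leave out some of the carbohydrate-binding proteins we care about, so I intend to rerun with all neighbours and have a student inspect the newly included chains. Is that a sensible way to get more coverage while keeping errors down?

Freeze assignments as you make them, and enlarge K gradually. With PDB, a complete rerun from K=20 to all neighbours buys a few percent in coverage for over a third more errors. Most of that increase is in chains you had already clustered, which your student would never inspect. About 90% of the newcomers are labelled correctly.

1. Keep hits with E ≤ 0.1 and calculate d = −1/log10(E).
2. Begin at K=2. Sweep temperature from 0.0001 to 2 in steps of 0.01, with 20 spin states and 200 warm-started iterations per step. Link neighbours correlated above 0.5.
3. Lock each leaf, a cluster that melts without splitting into at least two groups of three or more.
4. Represent it by the member with the lowest total distance to the others.
5. Cluster representatives plus unplaced chains at K=6, then repeat at 20, 64 and all neighbours.

Relative to K=20, expect around 5–10% more chains and an error rate down by a sixth to a third. Have your student look for superfamilies spread across several leaves and merge those where needed.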